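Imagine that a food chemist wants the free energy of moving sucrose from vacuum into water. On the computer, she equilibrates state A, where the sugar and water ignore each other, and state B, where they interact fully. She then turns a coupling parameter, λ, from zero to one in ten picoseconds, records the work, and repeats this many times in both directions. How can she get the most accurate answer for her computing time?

Think about the water sitting where the sugar must go. Linear soft-core coupling follows its schedule whether that water has left or not, so the eviction comes late and dissipates work.

Enveloping distribution sampling lets the potential react. We keep the soft cores and write, with β = 1/kT,

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

Now make s negative. You have built something like a thermostat for the gap ΔU = U_B − U_A, with E as its set point. Water that overstays raises the gap, the repulsion turns up, and the cavity opens sooner.

To calibrate it, measure the gap's mean μ and standard deviation σ at both ends. Slide the set point along E = (1−λ)μ_A + λμ_B, and begin with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

Our chemist switches both ways, counts the sliding offset in her work, applies the Bennett acceptance ratio, and adds E(1) to the hydration result. She checks against a linear pilot that dissipation really fell. Would this help with methanol? It would do very little, because there is hardly any cavity to open.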